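**Comparing root colonization when some strains clump**

When you rank bacterial strains by colony-forming units (CFU) on rinsed roots, the rinse can discard much of a clumping strain's biofilm. On Arabidopsis seedlings in shaken liquid, aggregating Bacillus thuringiensis can build biofilms several times thicker than the root in places, and most of that mass can shear off during washing and transfer, leaving microcolonies. Rinsed counts therefore probably rank such strains too low for total root load.

In this system, strains that stand out at spreading to a fresh seedling need not stand out in direct root counts. Rinsing loss is a possible reason, but not an established one, as spreading also involves leaving a root and a second round of growth. These strains may simply attach less firmly and disperse better.

Rinse gently and identically in fresh medium, and image roots before lifting and after rinsing. Even gentle handling can remove most of a thick biofilm, so check whether the loss matters. Rinse a clumping and a non-clumping strain side by side, adding any clumps shed during lifting to the rinse fluid. Disperse and plate both roots and rinse fluid. Plate the culture liquid too, to estimate and subtract carried-over free cells. Confirm dispersal under the microscope, because surviving clumps or cell chains also lower CFU. If the clumping strain loses a much larger share and adding it back changes the ranking, handling is biasing your comparison of total load. The first remedy to try is then ranking on root and corrected rinse counts combined.

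Also measure spread directly. Place a gently rinsed, colonized seedling beside a sterile one in 300 µl of fresh MSNg minimal medium in a 48-well plate, and shake at 90 rpm and 21°C for 48 hours. Rinse the new seedling, vortex it vigorously for 5 minutes with 100 µl of glass sand in 1 ml of 0.9% NaCl, and count CFU per millimeter of root. Read this as a separate trait, not a correction for rinsing loss.

This behavior is known in derivatives of one strain selected for moving between roots. Check first in other bacteria, plants or static cultures, and don't assume that either assay predicts soil performance or plant benefit.

Ordinary rinsed counts can still detect an aggregating strain's improvement over its ancestor. They are adequate for ranking when cells disperse fully and handling removes little, or a similar share from every strain.

Use rinsed counts for firm attachment and the fresh-seedling assay for spread. For total load, count what comes off before rejecting a clumping strain.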